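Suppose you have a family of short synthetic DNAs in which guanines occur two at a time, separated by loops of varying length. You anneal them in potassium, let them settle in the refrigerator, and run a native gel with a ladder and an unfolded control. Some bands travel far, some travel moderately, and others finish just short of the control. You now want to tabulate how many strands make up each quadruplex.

Most people reason that folding compacts a strand, so anything slower than the control must contain several. That rule overcounts. Merely rerouting the loops can move a two-tetrad monomer from the front of the pack into the territory of multimers.

Fill in your table from four other observations. The first is imino chemical shift: expect several peaks past 12.0 ppm for these monomers, but no more than about two above 11.7 ppm for multimers. The second is exchange in D2O, which erases the monomer's imino spectrum straight away but spares buried multimer tetrads overnight. The third is hysteresis between slow melting and cooling at 295 nm, a sign of association. The fourth is tenfold dilution, of DNA and of potassium in turn, which shifts the population toward monomer.

Give concentration its own column, since a multimer present at hundreds of micromolar may be negligible at a few. These guides come from short thymidine loops without flanking bases, so verify other designs by two-dimensional NMR, and do not apply the NMR criteria to three-tetrad monomers. Where you have only a slow band, write "unassigned".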